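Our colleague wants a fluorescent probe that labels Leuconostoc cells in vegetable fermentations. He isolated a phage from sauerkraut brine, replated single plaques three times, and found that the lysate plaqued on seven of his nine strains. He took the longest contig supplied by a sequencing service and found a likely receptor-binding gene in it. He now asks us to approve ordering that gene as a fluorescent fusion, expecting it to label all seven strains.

The order should wait, because nothing yet ties this contig to all seven strains. Replating can leave a second phage in the stock, and some hosts could be that phage's alone.

He should reassemble all reads from the tested lysate de novo, examine every well-covered contig, and check electron micrographs for more than one particle type. Most importantly, he should test plaques from each strain with PCR specific to each genome found, including uninfected lawn controls. Only strains whose plaques carry his chosen genome are supported candidates for the probe, and binding will still need testing.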